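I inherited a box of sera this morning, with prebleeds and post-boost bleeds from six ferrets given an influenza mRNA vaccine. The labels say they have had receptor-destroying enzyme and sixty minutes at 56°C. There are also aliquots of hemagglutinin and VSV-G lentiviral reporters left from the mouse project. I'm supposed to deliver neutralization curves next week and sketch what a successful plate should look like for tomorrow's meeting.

My instinct is to sketch VSV-G as a horizontal line, but that expectation comes from mice. Ferret serum can knock it down nonspecifically even after this preparation. If I promise a flat line, we might blame perfectly good sera. Tomorrow I'll explain that it may dip at the concentrated end and that the sketch must follow a pilot.

I need RdPro particles, which carry a modified RD114 envelope and are the better first bet for ferrets. There isn't much evidence behind that, so I'll check them beside VSV-G and the target, using three serum pairs, our cells and backbone, and the entire dilution range.

For each virus I'll plot 100 × (serum well − background) / (no-serum well − background). My control must sit around 100%, within no-serum scatter, with no dose response.

A VSV-G dip won't worry me if RdPro is level and prebleeds leave the target alone. Two falling controls would send me looking for toxicity or general inhibition. If RdPro doesn't arrive and VSV-G dips, I'll normalize to no-serum wells and rely on matched prebleeds for specificity.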